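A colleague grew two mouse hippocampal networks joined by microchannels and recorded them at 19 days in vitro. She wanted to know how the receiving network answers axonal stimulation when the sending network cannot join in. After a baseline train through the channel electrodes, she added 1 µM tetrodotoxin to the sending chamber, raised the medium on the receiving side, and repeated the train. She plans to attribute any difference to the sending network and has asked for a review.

That difference could simply reflect disabled axons. Upstream tetrodotoxin can remove roughly nine tenths of evoked responses, probably by reaching the stimulated segments despite the opposing flow. Normal spontaneous firing downstream does not exclude this.

Repeat the experiment with 50 µM CPP plus 50 µM CNQX in the sending chamber instead. These glutamate antagonists suppress network bursts while leaving axons excitable. Hold the receiving level 2 mm higher and allow 20 minutes for settling. Because support for this approach is limited, verify that stimulation still drives the receiving network and no longer recruits the sender.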